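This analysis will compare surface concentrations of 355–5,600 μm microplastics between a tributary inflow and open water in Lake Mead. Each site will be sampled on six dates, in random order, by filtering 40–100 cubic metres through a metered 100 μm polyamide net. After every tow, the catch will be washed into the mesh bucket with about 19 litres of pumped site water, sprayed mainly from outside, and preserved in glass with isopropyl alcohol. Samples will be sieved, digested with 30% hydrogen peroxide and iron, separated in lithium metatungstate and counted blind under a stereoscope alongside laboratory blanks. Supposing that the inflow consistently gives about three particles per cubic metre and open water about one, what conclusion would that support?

At these volumes, each inflow tow would contain roughly 120–300 particles and each open-water tow 40–100. Contamination would therefore have to add about 80–200 particles selectively to inflow samples to create the difference.

The rinse cannot plausibly do that. Nineteen litres is under 0.05% of the filtered volume and would carry less than a tenth of a particle at these concentrations. Spraying from outside also lets the mesh exclude particles of the counted size, including pump debris. Net shedding or carryover could contribute a few particles that laboratory blanks would miss, but with shared equipment and random order, these would tend to shrink the ratio slightly.

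Visual counting could also mistake natural debris for plastic, particularly at a turbid inflow. However, about two-thirds of the inflow count would have to be mistaken, which is unlikely for particles this large after digestion and density separation.

The result would support the conclusion that surface microplastics of 355–5,600 μm, as visually identified, were about three times as concentrated at this inflow as at the open-water site over the sampled period. That is consistent with the tributary being a source, although it does not measure the total load delivered.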